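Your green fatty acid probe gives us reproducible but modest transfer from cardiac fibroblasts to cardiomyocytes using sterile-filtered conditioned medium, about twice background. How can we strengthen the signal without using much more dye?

Try replacing the filtration with two gentle spins at 300 g for 5 minutes, keeping any floating layer, and use the medium fresh. Filters can adsorb the probe and remove larger lipid carriers, which harder spins can also deplete. Your cells may not use such carriers, so compare filtered and spun halves of one batch, checking that the spun half is cell-free. If you must filter, low-binding 0.45 µm PVDF limits adsorption but still holds back large particles.

Next, condition in half the volume, or concentrate about fivefold on a 10 kDa centrifugal filter. Collecting in serum-free medium with 0.1 to 0.5% fatty acid-free BSA encourages fatty acid release.

Cardiomyocytes autofluoresce strongly in green, so image in phenol red-free medium, quantify puncta, and sample at 2, 6 and 24 hours. If background still dominates, switch to red BODIPY 558/568 C12. Process medium from a cell-free, dye-treated, washed well alongside, since concentrating also enriches leftover dye.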